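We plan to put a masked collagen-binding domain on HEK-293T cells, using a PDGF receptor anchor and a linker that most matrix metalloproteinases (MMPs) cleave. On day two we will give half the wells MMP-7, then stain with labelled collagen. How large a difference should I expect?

Possibly very little. Your comparison treats "none added" as "none present", and any local supply narrows such a gap. The ion channel TRPM2 stays inactive through a nominally calcium-free wash, probably because the remaining traces suffice.

Your local supply is the cells, which could brighten the untreated wells and make good masking look poor.

HEK-293T expresses MMP-2, -11, -15, -16 and -17, and near-complete activation without added enzyme can occur. Labs report mixed outcomes, so include a length-matched linker for 3C protease, which these cells lack. If only that version stays dark, suspect premature cutting. Marimastat should help, but leaves some activity. For complete masking, use cells lacking all five genes, and verify that they stay as dark as the 3C control until digested.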